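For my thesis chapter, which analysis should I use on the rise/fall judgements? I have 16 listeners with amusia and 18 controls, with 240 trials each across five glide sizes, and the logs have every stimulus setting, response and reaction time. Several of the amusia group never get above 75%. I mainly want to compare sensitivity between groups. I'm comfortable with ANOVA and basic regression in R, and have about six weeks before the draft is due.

Use a mixed-effects probit regression on the individual trials. It is a manageable step from ordinary regression, separates sensitivity from bias, and keeps the listeners whose 75% thresholds would be unmeasurable.

1. Code the response as 1 for "rise" and 0 for "fall". Express glide size in semitones, negative for falls, and scale it without centring.

2. In lme4, fit glmer(rise ~ glide * group + (1 + glide | listener), family = binomial(link = "probit"), data = d). Keep the random slope, or you will overstate the evidence for a group difference.

3. If overall pitch varied between trials, plot accuracy against it separately for rises and falls. Listeners tend to call high sounds "rise" and low ones "fall", giving opposite slopes that a constant bias cannot capture. If you see this, add each glide's mean pitch in centred semitones, with its group interaction and a random slope, so that bias isn't mistaken for poor sensitivity.

4. Report the glide by group interaction with its confidence interval and a likelihood ratio test. This is your group difference in sensitivity, while the intercepts reflect overall bias.

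5. Plot predictions over each listener's proportions. If performance levels off well below perfect, a single slope will fit poorly, so use direction, size as a factor, group and their interactions instead.

The simpler fallback is d′ for each listener and size, followed by a 2 × 5 mixed ANOVA in afex. Add 0.5 to each of the four response counts to avoid infinite values. This is perfectly defensible in a thesis, although controls at ceiling can create an interaction.

I'd calculate d′ in the first week anyway, as it gives you a main figure, then allow two weeks for the model. Reaction times can stay secondary.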